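A block of fixed brain can triple in volume when detergent strips its lipids. MRI contrast between grey and white matter nearly vanishes, but crediting all that to lipid probably overshoots, since swelling dilutes what remains and iron can wash out.

I've also been reading about the fly receptor Robo3. A domain swap meant to prevent its cleavage doesn't, yet does cost it a partner that helps it reach the cell surface. Feeble signalling could falsely implicate cleavage. In both cases, something unrequested gets subtracted.

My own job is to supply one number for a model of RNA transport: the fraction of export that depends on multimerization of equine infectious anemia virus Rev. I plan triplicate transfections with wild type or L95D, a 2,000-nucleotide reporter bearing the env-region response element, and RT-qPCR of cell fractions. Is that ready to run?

I'm measuring by subtraction too, so everything the intervention damages lands in one figure. My equivalent of swelling is misplacement: L95D is known to lose nuclear localization along with self-association. I'd get nearly 100% even if this RNA tolerates poor multimerization.

Not yet, then. I'll build L95D with a C-terminal SV40 nuclear localization signal, and also the normally localized E109K, checking both for location and self-association. The first recovers localization only partly and may overestimate, while the second still self-associates somewhat and may underestimate. I'll give the model both values, marked for this transcript alone, because longer RNAs tend to depend more on multimerization.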